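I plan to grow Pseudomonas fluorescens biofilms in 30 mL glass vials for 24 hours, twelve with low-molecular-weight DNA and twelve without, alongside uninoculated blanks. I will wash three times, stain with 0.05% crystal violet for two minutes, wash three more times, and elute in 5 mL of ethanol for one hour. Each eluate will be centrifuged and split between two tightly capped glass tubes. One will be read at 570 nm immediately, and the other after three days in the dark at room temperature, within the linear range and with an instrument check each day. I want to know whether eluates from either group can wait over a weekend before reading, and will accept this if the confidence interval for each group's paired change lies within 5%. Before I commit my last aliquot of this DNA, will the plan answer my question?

Biofilms vary a good deal from vial to vial, and washing adds more scatter, but you split each eluate after all of that has happened. Each stored tube is compared with its own twin, so differences in biomass largely drop out. DNA may itself bind crystal violet, which would complicate a claim about how much biofilm grew. Your question is only whether a reading holds for three days, and dye from either source counts equally for that.

Storage could concentrate the dye through evaporation or fade it through light exposure, and in principle the two could cancel and look like stability. Tight caps and darkness make both small. Suspended cells could scatter light on the first day and settle by the last, but you centrifuge before splitting. Readings in the linear range will not hide a loss behind saturation, and the daily instrument check covers drift, which would otherwise shift all the stored tubes together.

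Could carried-over DNA slowly precipitate in the ethanol and take dye with it, or could dye stick to the glass? Either is possible, although I would expect little after six washes and a spin. More to the point, either would be a real storage effect, and your comparison would detect it. Because you assess the groups separately, a problem confined to the DNA eluates will not be averaged away.

That leaves precision. With twelve pairs, a 95% confidence interval extends about 0.64 standard deviations either side of the mean change. If the paired changes scatter by 3%, that is about 2%, comfortably inside your limit when the true change is small. Very faint eluates would be noisier, but your rule would then withhold acceptance, so poor data would be unlikely to reassure you falsely.

Yes, the plan should answer your question for these eluates under these storage conditions. I expect both groups to pass, though I am surer of the design than of that outcome. Use the aliquot and run it as written.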